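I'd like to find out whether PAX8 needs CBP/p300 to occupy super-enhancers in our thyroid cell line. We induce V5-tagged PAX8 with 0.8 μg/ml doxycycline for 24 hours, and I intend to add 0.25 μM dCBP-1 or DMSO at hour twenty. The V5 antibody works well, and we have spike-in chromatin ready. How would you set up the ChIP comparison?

The standard design gives both arms identical doxycycline, but dCBP-1 can raise transgene expression within hours, letting additional PAX8 disguise weaker binding. Your spike-in cannot correct this. The rise is known from only one line, so first run a quantitative nuclear V5 immunoblot on your planned schedule. If the arms differ, hold DMSO cells at 0.8 μg/ml and test a doxycycline series with the degrader. Perform ChIP at whichever dose equalises PAX8, confirming the match and CBP/p300 loss in those same cells. Only then does steady signal suggest the coactivators are dispensable.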